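How would you prove that albumin carries a drug through the blood? You might sort plasma by size and find your fatty-acid-linked oligonucleotide where albumin runs. But take albumin away and the peak can stay put, possibly because other proteins of that size bind the drug. An address can have several tenants, and we usually name the famous one.

Now try a problem from the brain.

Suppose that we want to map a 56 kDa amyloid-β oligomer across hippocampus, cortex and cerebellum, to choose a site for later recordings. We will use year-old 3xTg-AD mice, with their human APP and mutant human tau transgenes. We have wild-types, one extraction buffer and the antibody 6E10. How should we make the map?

Notice that size is again being asked to supply a name, so whatever else lights up at that size will be included. The oligomer is our albumin, and human tau may be the other tenant. We could end up putting our electrodes wherever tau is most plentiful.

So remove the supposed source and keep the rest. Wild-types won't do that, because they lose both transgenes. Brain with mutant human tau but no human APP can give a 6E10 band near 55 kDa. We have little evidence on how general that is, and cross-reaction remains a guess. For every region, load matching tissue from a tau-only mouse beside your sample, and check on a duplicate blot that it has at least as much human tau. Wherever that control gives the band, leave the map blank until you have identified it, and don't subtract one line's signal from another's.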